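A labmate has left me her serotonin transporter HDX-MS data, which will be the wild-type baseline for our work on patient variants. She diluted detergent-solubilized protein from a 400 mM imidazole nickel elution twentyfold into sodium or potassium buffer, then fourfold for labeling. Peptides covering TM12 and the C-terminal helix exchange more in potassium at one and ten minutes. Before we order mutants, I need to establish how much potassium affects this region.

The natural first move is to add replicates and test potassium against sodium. That would only sharpen a possibly biased number. Her samples contained 20 mM imidazole while equilibrating and 5 mM while labeling, and imidazole can boost exchange in this very region in potassium without appreciably changing it in sodium. An effect on one side survives subtraction.

Instead, I will run size exclusion into each salt, preserving detergent and lipids, and check inhibitor binding. Each pool will be labeled both clean and with her imidazole concentrations restored at the same pH.

For each peptide and time, I will compute the bias from mean uptakes as (K+ with imidazole − Na+ with imidazole) − (clean K+ − clean Na+). With independent samples, I get its standard error by dividing each condition's variance by its replicate count, summing, and taking the square root.

Part of TM12 may truly respond to potassium, and the sparse evidence cannot predict the proportion. The clean difference, judged against my replicate error, will become our baseline.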